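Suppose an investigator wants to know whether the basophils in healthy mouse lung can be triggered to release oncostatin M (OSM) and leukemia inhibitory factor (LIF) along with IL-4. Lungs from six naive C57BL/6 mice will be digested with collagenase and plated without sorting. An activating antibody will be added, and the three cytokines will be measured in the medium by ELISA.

The result depends most on which antibody is added. In this preparation, MAR-1 (anti-FcεRIα) at 1 µg/mL induces all three cytokines without priming or enrichment. Ba13 (anti-CD200R3), although an established activator of other basophil preparations, leaves them at control levels at that dose. Used alone, it can make responsive cells appear inactive.

1. Perfuse and mince the lungs. Digest for 45 minutes at 37°C in supplemented DMEM containing 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing the tissue through an 18-gauge needle at 30 minutes.
2. Filter at 70 µm and lyse the red cells. Count basophils and other FcεRIα-positive cells, including mast cells, by flow cytometry.
3. Plate one million cells per well of a 96-well plate, conventionally in 200 µL of DMEM with serum.
4. Add MAR-1 at 1 µg/mL, keeping unstimulated and isotype wells for every group.
5. Collect supernatants at 3 hours for ELISA. IL-4 above the isotype level is evidence of activation. By 24 hours, background is higher and LIF is no longer elevated.

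Results differ between laboratories, so include a check when establishing the assay. Divide one digest among MAR-1 at 1 µg/mL, Ba13 at 1 µg/mL and a higher dose, and matched isotypes, and measure the cytokines at 3 hours. Ba13 is usable if either dose works. Failure of both antibodies calls for examining basophil numbers, viability and the ELISA.

An unsorted well contains other possible cytokine sources, and some neutrophils express Osm RNA. Use the 3-hour MAR-1 response to establish what the digest releases, then deplete or purify basophils before assigning that release to them.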